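How can you disable something that matters and see nothing change? On endothelial cells grown in serum, two proteases clip the surface protein annexin A2 to almost the same size. Inhibit either, and the other still gives you a similar band on your blot, so you might acquit an enzyme that really does cut.

Or briefly silence one type of neuron in a nematode. The animal still learns about an odour, although silencing that neuron together with several others nearly abolishes learning. Probably the others compensate, though the narrower silencing may simply be weaker. Both readouts show that a job was done without showing what did it.

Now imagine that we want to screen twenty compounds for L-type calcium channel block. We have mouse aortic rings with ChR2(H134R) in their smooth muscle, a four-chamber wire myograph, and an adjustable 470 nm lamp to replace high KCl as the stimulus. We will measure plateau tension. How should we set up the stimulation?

Tension is our band on the blot, and the L-type channel is the protease we inhibit. What else could finish the job? Apparently ChR2 can. Dim light depolarizes the muscle and opens native channels, but bright light seems to bring in sufficient calcium through the opsin alone. The ring then contracts almost fully despite complete block, and we throw away good compounds. You also need a fact that no analogy would give you: prolonged light above about 0.1 mW/mm² alkalinizes these cells.

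So let a known blocker choose the intensity. Record seven-minute contractions from 0.01 to 7 mW/mm², sampling densely below 0.2. Repeat in 1 µM nifedipine. At each intensity, calculate one minus the ratio of blocked to control tension, and stay where that reaches at least 0.95. Expect to work near 0.05 mW/mm², with about a third of maximal force, and screen there on fresh rings.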